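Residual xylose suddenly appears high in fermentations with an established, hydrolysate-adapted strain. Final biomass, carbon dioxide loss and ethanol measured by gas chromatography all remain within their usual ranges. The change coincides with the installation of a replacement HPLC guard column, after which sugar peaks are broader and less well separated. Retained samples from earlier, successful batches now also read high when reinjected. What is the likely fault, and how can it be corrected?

The new guard column or its connections are almost certainly spreading the peaks, so that a neighbouring compound is being counted as xylose. The high readings from old samples and normal ethanol show that the fermentation is fine. Dead volume from a poorly seated fitting is likeliest, followed by a wrong or defective cartridge.

1. Inject a mixed sugar standard and a filtered retained sample, and compare peak widths, resolution and pressure with earlier records.
2. Check the cartridge type, ionic form and flow direction. Remake both connections with square-cut, narrow-bore tubing pushed fully home, using new ferrules if needed.
3. Flush the guard to waste, reconnect it, equilibrate at operating temperature and repeat the injections.
4. If peaks remain broad, run the standard without the guard. Sharp peaks mean that the cartridge or holder needs replacing.
5. If they are broad even without it, check the remaining fittings, mobile phase and oven temperature. Then regenerate the analytical column according to the manufacturer's instructions, or replace it.

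Once resolution is restored, recalibrate and confirm that retained samples return to their original values. Rerun everything measured since the change, because reintegrating merged peaks is unreliable. An enzymatic xylose assay can cover urgent samples in the meantime.

Keep frozen aliquots of one real fermentation sample as a check for every sequence, since clean standards can hide interference from hydrolysate.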